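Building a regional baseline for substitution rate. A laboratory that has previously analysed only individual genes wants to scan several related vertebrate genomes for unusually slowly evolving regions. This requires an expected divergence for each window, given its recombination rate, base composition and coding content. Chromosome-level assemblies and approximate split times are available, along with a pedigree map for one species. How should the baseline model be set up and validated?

Fit a regression to putatively neutral substitution counts, and validate it on chromosomes withheld from fitting. Align the assemblies with Progressive Cactus, retain single-copy orthologous sequence, and take ancestral repeats or noncoding sites outside conserved elements as the neutral set, masking CpGs. Estimate branch lengths in 100 kb windows on a fixed species tree, using phyloFit with the REV model.

Model the inferred counts with a negative binomial GAM, using log aligned sites as an offset and smooth terms for recombination, GC and coding fraction. Give each branch its own intercept, which keeps uncertain split times out of the fit. Smooth recombination to about 1 Mb and transfer it only across syntenic blocks. Where karyotypes differ greatly, chromosome size and distance to the telomere may predict better.

Fast substitution at highly recombining chromosome ends can hide a negative recombination trend in the interior, making high-recombination interior windows look falsely slow. This may not hold in your species, so refit on each chromosome's middle half, varying the cutoff. If the trend changes, fit ends and interiors separately.

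Leave out each chromosome in turn, checking that 95% prediction intervals cover about 95% of neutral windows and, especially, that the lower tail is calibrated. Plot residuals against each predictor and alignment coverage, because losing divergent sequence makes windows look falsely slow. Then score all aligned sites against the baseline at a 5% false discovery rate, confirming that known conserved regions are recovered.

Most constrained elements are far smaller than 100 kb, so scan at 1 to 10 kb with calibration repeated at that size. For finer resolution, use phastCons with regional neutral models.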